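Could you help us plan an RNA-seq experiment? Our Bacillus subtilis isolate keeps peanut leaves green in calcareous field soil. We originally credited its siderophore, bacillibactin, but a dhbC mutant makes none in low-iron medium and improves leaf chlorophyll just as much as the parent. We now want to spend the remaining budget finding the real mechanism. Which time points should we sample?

Hold the sequencing, because bacillibactin remains a candidate. Neighbors may supply 2,3-dihydroxybenzoate, which your mutant's remaining enzymes could assemble into the siderophore.

Delete the assembly gene dhbF in frame in the same parent, then compare all three strains in your soil. Culture each with and without noninhibitory dihydroxybenzoate, measuring bacillibactin and activity against solvent and precursor-only controls.

If only the dhbF deletion reduces greening, and feeding rescues only the dhbC mutant, pursue bacillibactin, checking complementation and colonization. If neither deletion reduces greening, go ahead with the search.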